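When you measure macrophage recruitment to an infected zebrafish ear, the wall of the otic vesicle is the obvious counting boundary. But in larvae injected with *Mycobacterium marinum* at 4 days post fertilization (dpf), macrophages gather around the vesicle during the first five hours. An inside-only count misses these cells. At 3 dpf, counting within the vesicle's outline works and can reveal a recruitment defect.

Macrophages enter less readily at 4 dpf, though this rests on limited qualitative imaging rather than matched counts at both ages. The size and cause of the difference are unknown.

**What to do**

See where the cells gather before choosing a boundary. At your chosen age, take confocal stacks of the ear and its surroundings in infected and mock-injected wild types. Filming from one to five hours after injection works.

For an inside-only count, a workable approach is to inject at 3 dpf and count four hours later.

At 4 dpf, image the surrounding tissue too. If many recruited cells lie outside, the first thing to try is counting the interior and a surrounding band separately, then adding them. This measure isn't validated, so set the band to cover where infected larvae exceed mocks, fix it before comparing groups, and check that the conclusion survives other widths. Compare each genotype with its own mocks to allow for resident and wound-attracted cells.

**Before calling a defect infection-specific**

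Compare macrophage numbers and test an unrelated attractant, such as leukotriene B4. Normal results only argue against a cell shortage or a general inability to migrate. Injury assays can disagree, so also amputate the tail fin of uninfected mutants and wild types at 3 dpf, and count recruited macrophages four hours later. Zebrafish *cxcr3.2* mutants have normal macrophage numbers and no detectable defect towards leukotriene B4, fMLP or copper sulphate injury. Yet their macrophages move more slowly when unchallenged, and fewer reach an amputated tail. A CXCR3 antagonist also reduces recruitment to this wound in wild types. Limit specificity claims to the stimuli you tested.

**Limits**

Where cells gather isn't established for other ages, other microbes or later times, so check those too. For hindbrain ventricle injections at 30 hours post fertilization, counting inside the cavity after three hours works without a band.

Look around an empty ear before concluding that recruitment failed. If macrophages have gathered outside, try counting them too, or inject at 3 dpf and recheck.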